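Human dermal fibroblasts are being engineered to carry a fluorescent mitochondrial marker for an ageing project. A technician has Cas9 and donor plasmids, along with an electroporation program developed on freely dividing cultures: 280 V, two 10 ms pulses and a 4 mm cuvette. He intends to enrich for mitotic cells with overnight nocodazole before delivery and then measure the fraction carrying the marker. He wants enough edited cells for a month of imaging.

The usual approach is to synchronize and then run the established program, but arrest can leave fibroblasts so sensitive that this program kills most of them.

**1. What should he change if he synchronizes?**

He should arrest for 15 hours and expect to need about a sixth less voltage. Testing 210, 240 and 280 V covers roughly 75%, 85% and 100% of normal.

**2. How does he judge those settings?**

Next-day survival equals live pulsed cells divided by live unpulsed cells that were treated and seeded identically. The best voltage leaves the largest number both alive and transfected.

**3. What might produce more knock-ins?**

Pretreatment offers only a marginal gain. He could instead pulse untreated cells at 280 V in buffer containing 70 µg/ml nocodazole, plate them without drug, and change the medium after 15–18 hours. A roughly fourfold apparent increase is possible, but the basis is one mouse reporter line and outcomes across labs are inconsistent. He should run a matched DMSO comparison and sequence both insertion junctions after about ten days.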